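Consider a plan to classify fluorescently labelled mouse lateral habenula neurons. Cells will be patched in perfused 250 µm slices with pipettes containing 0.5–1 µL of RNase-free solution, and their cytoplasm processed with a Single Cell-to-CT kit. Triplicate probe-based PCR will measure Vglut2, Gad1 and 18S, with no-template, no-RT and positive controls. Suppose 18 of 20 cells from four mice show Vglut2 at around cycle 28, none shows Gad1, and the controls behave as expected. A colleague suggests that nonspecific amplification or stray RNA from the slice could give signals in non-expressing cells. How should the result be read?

The result should be read as showing that the labelled neurons are predominantly glutamatergic, with no detectable Gad1 expression.

Nonspecific amplification is a poor explanation. A probe-based assay needs both primers and an internal probe to recognise the target, so primer dimers and unrelated products generally give no signal. The clean no-template controls argue against contaminated reagents, and the clean no-RT controls argue against genomic DNA.

Stray RNA would pass those controls, so it is worth considering how much there could be. The slice is continuously perfused, a patch pipette normally approaches under positive pressure, and its tip is sealed against the cell during harvesting. Any debris carried along should be small in amount relative to the aspirated cytoplasm, and would tend to give late, erratic signals. To explain this result, it would have to deliver a similar amount of Vglut2 RNA in 18 separate harvests across four mice. That is unlikely, particularly when lateral habenula neurons are overwhelmingly glutamatergic to begin with. Contamination also adds signal, so it cannot account for the absence of Gad1, and the positive control shows that this assay works.

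The two Vglut2-negative cells are best left unclassified. Weak 18S would point to a poor harvest, and even with good 18S a transcript can drop out of a single-cell sample. The finding can be reported as Vglut2 in 90% of sampled cells and Gad1 in none.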